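A chemist coating a hydrogel implant would naturally assume that more water-attracting polymer means less scarring. Yet a thick, perfectly wetting layer can scar worse than no coating, probably because it is rough. A very short, smooth layer can protect the implant while hardly changing its wetting.

Bacterial extracts for making protein disappoint in a similar way. Sonication releases the cells' machinery, but too much leaves a less active extract. A warm incubation and second spin help restore it, possibly by clearing interfering material. In both jobs, the useful product is best short of the strongest treatment.

**Exercise**

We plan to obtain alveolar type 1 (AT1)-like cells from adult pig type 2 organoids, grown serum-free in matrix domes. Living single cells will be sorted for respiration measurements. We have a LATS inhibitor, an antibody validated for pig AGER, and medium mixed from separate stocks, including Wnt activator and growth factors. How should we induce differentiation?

**Solution**

The tempting choice is to apply every available push, although success is decided later, by what still works. Here that means adding inhibitor and also withdrawing growth support. Marker brightness, like wetting, could flatter the result.

In adult human organoids, this combination can produce compact, vacuolated structures that resist intact dissociation, for unknown reasons. Pig cultures might therefore give few live cells and respiration that reflects injury. Unlike the extract, they have no established rescue step.

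Human organoids induce AGER without withdrawal, so start by adding the inhibitor to complete expansion medium. After about ten days of expansion, try 10 µM TRULI for seven days, feeding every two to three days. Digest in TrypLE at 37°C, pipetting and inspecting every four minutes for up to thirty. Anticipate a mixed, largely transitional culture. To settle whether this carries over to pigs, compare both media on spare domes and choose by live AGER-positive singlets per dome.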